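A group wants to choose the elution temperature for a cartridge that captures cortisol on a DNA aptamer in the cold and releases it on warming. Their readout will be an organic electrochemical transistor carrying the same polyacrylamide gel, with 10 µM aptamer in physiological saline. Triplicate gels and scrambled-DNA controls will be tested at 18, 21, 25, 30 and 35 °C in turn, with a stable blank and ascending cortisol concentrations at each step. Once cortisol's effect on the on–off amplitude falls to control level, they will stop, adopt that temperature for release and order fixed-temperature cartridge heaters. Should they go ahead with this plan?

Cortisol added at 18 °C diffuses into the gel, where some binds the aptamer and some stays in the pore water. The ascending series ends with the gel at its most heavily loaded. Where does that cortisol go before the 21 °C run?

Some may wash out, but with 10 µM binding sites, a released molecule can rebind repeatedly before escaping. A stable blank shows only that the signal has stopped changing, which could also describe a gel holding cortisol tightly. Since the same gels move through the temperatures in turn, their sites could fill progressively until further cortisol has little effect. That would meet the stopping rule while the aptamer was retaining its cargo. The scrambled controls cannot expose this, because they have no specific sites to fill, and triplicates would share the same history.

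Could the aptamer itself disappear? If it is not anchored, it could leach over successive runs and also flatten the response. Nuclease digestion is less worrying in clean saline, and cortisol should be chemically stable at these temperatures. General thermal drift in the transistor is largely covered by the blanks and controls.

Then binding must become an electrical signal. The amplitude responds to changes in charge and ion movement, so warming could weaken that coupling while cortisol remains bound. Even a true loss of binding would not show how quickly cortisol leaves the gel. Yet the cartridge needs cortisol to reach the eluate, which this plan never measures, and fixed-temperature heaters make an error expensive.

They should hold the heater order and use the transistor only to nominate a temperature. They should then load fresh gels in the cold, rinse them, and elute for the intended time at that temperature, alongside gels kept cold, assaying cortisol directly against the amount captured. If warming recovers the fraction they need while the cold gels retain it, they can order. If not, they should test warmer settings on fresh gels and choose by measured recovery.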